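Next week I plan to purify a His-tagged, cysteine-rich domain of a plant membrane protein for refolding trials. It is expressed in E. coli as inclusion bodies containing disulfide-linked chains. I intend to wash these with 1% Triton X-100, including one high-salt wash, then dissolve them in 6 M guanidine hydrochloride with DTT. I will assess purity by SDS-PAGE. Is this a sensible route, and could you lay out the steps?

Yes, use the standard route. Triton washes are a hazard when aggregates of a membrane-anchored protein from yeast have to dissolve in urea-based isoelectric focusing buffer, because the washed aggregates grow and resist that buffer. Your bacterial inclusion bodies are going into guanidine with reductant, which dissolves compact aggregates. The washes will usefully remove membrane contaminants.

1. Resuspend the cells in cold 50 mM Tris-HCl pH 8.0, 100 mM NaCl and 1 mM EDTA, using about 10 mL per gram. Add PMSF to 1 mM just before lysis.
2. Sonicate on ice until lysis is thorough and the suspension is no longer viscous. Intact cells would contaminate your pellet. Save a little lysate.
3. Spin at 15,000 × g for 20 minutes at 4°C. Keep a sample of this and each later supernatant.
4. Homogenize the pellet in the same buffer containing 1% Triton X-100, mix for 15 minutes, and spin as before. This removes lipids and membrane proteins.
5. Repeat the Triton wash with NaCl raised to 1 M to release contaminants held by charge.
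6. Wash twice in the original buffer to clear the detergent and excess salt. Reserve a little of the final suspension before spinning.
7. Disperse the pellet in 6 M guanidine hydrochloride, 50 mM Tris-HCl pH 8.0 and 50 mM DTT. Mix for one to two hours at room temperature to unfold and reduce the chains.
8. Spin at 20,000 × g for 30 minutes and collect the supernatant.
9. Run the saved samples and the extract on reducing SDS-PAGE. Ethanol-precipitate the extract aliquot first, because guanidine precipitates with SDS.
10. If nickel purification is needed, first exchange into guanidine buffer with a reductant level that your resin tolerates.

Then measure the protein concentration and set up your refolding trials.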